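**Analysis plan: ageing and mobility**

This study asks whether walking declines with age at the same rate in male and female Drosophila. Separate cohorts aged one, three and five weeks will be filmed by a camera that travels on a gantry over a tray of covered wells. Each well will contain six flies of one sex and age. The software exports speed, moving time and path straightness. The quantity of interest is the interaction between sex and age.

**Eligible recordings.** Only wells with 3 mm of internal height will enter the main analysis. Shallower wells reduce overlaps, but at 2 mm the locomotor distortion is around one and a half times as great in females. Using one tray for everyone does not cancel this, and we cannot assume that it stays constant with age. Untested intermediate heights will not be substituted.

**Observations.** Each well's video will supply one average per metric. Such averages are largely insensitive to identity swaps, which we will verify by manually correcting a few videos.

**Model.** We will fit sex, age and their interaction separately for edge and centre, since whole-well values can obscure central effects. The boundary will lie where the wall's occupancy peak ends.

**Height check.** Evidence for 3 mm is narrow, so any change of tray depth will require a replicated pilot of every group at both heights. We will compute d = (lower-height mean − greater-height mean) / the larger standard deviation, then regress female d on male d across metrics. A slope far from one, or substantial d in either sex, will count against the change.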